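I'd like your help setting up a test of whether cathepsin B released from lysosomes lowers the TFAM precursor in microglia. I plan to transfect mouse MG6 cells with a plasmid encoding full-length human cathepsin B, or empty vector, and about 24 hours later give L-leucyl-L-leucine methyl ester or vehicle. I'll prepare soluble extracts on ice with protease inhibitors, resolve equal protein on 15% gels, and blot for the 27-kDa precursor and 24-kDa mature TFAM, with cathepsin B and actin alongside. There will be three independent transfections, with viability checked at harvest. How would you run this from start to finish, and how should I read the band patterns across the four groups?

Run all four groups together, and look for the greatest precursor loss with cathepsin B plus LLOMe.

Pilot an LLOMe dose and time that dissipate acridine orange staining while preserving viability. Split each transfection between LLOMe and vehicle, harvest together, and lyse in cold detergent buffer containing E-64. Run the gel far enough to separate 27 from 24 kDa, then normalise each band to actin and compare LLOMe-to-vehicle ratios within each experiment.

Empty vector with vehicle is your baseline. LLOMe alone may lower the precursor through endogenous cathepsins, while overexpression alone should change little. A larger LLOMe-induced fall with overexpression supports your hypothesis, and equal falls show no added contribution. Mature TFAM may fall later, as its supply dwindles.

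Might the human enzyme be missorted in mouse cells? That's unlikely to matter, because its signal peptide and mannose-6-phosphate targeting work across both species, and overflow is mostly secreted. Your overexpression-plus-vehicle lane would also reveal precursor loss without leakage, so the design can stand as it is.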